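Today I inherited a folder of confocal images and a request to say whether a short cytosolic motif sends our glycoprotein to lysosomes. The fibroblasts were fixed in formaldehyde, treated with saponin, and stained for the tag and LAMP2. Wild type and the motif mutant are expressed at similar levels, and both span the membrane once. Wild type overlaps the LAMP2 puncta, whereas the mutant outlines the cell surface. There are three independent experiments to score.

A rushed verdict could misjudge the motif if processing had washed away cytosolic protein or dislodged a loosely bound pool. That worry belongs to proteins that hop on and off membranes. Both of mine span the bilayer, so they have no soluble pool, and I can use these images. I will score LAMP2 overlap blind, with identical settings, and compare experiment means. Fixation effects vary between labs, so I will check that the marker looks intact. If the shift holds, I will report that efficient lysosomal sorting requires the motif.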